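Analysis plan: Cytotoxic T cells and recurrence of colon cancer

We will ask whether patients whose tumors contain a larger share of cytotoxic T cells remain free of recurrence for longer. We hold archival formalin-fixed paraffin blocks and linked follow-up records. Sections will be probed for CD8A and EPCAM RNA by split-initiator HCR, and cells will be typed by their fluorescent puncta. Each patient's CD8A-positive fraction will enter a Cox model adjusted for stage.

The predictor is only as reliable as the cell calls. Conventional overnight amplification with 60 nM hairpins can add nonspecific puncta, making poorly infiltrated tumors appear infiltrated and distorting the hazard ratio. Brief amplification would weaken true puncta against autofluorescence. We will therefore retain the long incubation and optimize concentration first.

1. Blind to outcome, we will test 6, 20 and 60 nM per hairpin on serial sections, with a no-probe control at every level to measure false calls. A hairpin-free section will show autofluorescence alone. We will fix the lowest level that preserves detection in known positive cells. Our candidate is 6 nM, although its advantage is reported by a single laboratory and is of unknown size.
2. Stock volume will equal final concentration times final volume divided by stock concentration. At 6 nM, ten slides require 2 µL of each of four 3 µM hairpins and 992 µL of amplification buffer.
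3. Hairpins will be heated individually to 95 °C for 90 seconds and cooled in darkness at room temperature for 30 minutes while the probed sections equilibrate in buffer.
4. Each slide will receive 100 µL of the combined mix and a coverslip, then incubate for 12 to 16 hours at room temperature, protected from light.
5. Washes in 5× SSC with 0.1% Tween 20 will last 5, 15, 15 and 5 minutes, followed by nuclear staining, autofluorescence quenching and mounting.
6. After excluding cells that fluoresce in a dye-free channel, we will count puncta within expanded nuclear outlines. Each marker's threshold will sit at the upper tail of its count distribution and be verified visually. Positive cells must have plausible shapes, and CD8A and EPCAM should rarely coincide.

Only then will we fit the survival model. Counts will not be interpreted as absolute transcript numbers, and unresolved signal will be reported as integrated intensity.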